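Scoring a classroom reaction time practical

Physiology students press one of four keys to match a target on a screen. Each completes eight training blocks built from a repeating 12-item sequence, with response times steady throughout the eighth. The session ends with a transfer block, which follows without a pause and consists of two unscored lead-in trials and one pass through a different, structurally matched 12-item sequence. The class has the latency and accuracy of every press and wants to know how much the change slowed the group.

Use the ordinary whole-block contrast. For each student, take the median correct reaction time across the scored transfer trials and subtract the median for the eighth training block. Report the mean of these differences with its confidence interval, and give error rates alongside it.

This score needs more care when a transfer sequence repeats many times. People can begin adjusting within two or three repetitions, so a long block blends their first disruption with their later improvement. If the trained sequence then returns, readjustment can raise the baseline and reduce the contrast again. Such designs call for analysis of each repetition.

Here, however, the new sequence is presented once, and the session then stops. There are no later repetitions to dilute the slowing, and no return trials enter the baseline. The whole block already measures the first response to the change, so dividing it would only add noise.

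Twelve trials give a rough value for any one student, but the question concerns the class average. Go ahead with the simple subtraction.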